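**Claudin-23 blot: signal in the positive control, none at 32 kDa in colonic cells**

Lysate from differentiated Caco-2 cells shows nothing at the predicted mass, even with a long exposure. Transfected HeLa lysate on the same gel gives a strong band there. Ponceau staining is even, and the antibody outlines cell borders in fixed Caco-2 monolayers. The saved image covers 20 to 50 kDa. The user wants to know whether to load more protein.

**Likely cause:** The band may lie above the imaged area. Native claudin-23 can migrate at around 130 kDa, apparently in an SDS-resistant assembly, even when transfected protein runs as a monomer.

**Remedy:** Before increasing the load, image an uncut blot spanning about 15 to 250 kDa. Compare non-silencing control cells with two separate knockdowns at matched differentiation. Assign any band reduced by both to claudin-23. One that persists despite effective depletion is probably nonspecific.

**Caution:** The high position has little precedent and needs this confirmation in Caco-2 cells.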